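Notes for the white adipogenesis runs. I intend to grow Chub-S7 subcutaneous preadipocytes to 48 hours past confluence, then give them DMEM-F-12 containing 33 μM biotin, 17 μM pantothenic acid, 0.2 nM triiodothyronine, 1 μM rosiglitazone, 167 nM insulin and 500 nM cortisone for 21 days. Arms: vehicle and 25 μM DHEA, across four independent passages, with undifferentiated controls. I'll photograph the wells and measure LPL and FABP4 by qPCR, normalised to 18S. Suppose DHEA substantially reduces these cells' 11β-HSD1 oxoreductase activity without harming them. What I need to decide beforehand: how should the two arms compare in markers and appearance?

The ingredient that decides this comparison is the cortisone. It has very little activity at the glucocorticoid receptor until 11β-HSD1 reduces it to cortisol, and your medium contains no other glucocorticoid. Human preadipocytes depend strongly on that signal to differentiate, and the enzyme normally rises as they do so, reinforcing the process. Substantially reducing its activity should therefore weaken both the initial stimulus and its amplification.

I did wonder whether rosiglitazone could hide the difference, since 1 μM activates PPARγ strongly and FABP4 is a direct target. To erase the effect, it would have to make glucocorticoid almost dispensable. However, glucocorticoid helps induce the C/EBP factors and PPARγ itself, so the two stimuli cooperate. Rosiglitazone will probably sustain some differentiation in the DHEA wells without closing the gap.

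Residual enzyme activity could also make enough cortisol over 21 days for the treated cells to catch up. That would require them to reach a nearly saturating level early enough despite substantial inhibition. Preadipocytes start with modest activity, and medium changes remove accumulated cortisol, so I think partial suppression is likelier than full recovery.

Expect lower LPL and FABP4 relative to 18S with DHEA than with vehicle, which means higher ΔCt values, although both markers will probably remain above the undifferentiated controls. Vehicle wells should contain more rounded cells filled with lipid droplets, while DHEA wells should keep a healthy monolayer with more fibroblast-like cells and fewer or smaller droplets. The direction is predictable, but the fold change needs measuring. If you also want to attribute the difference to 11β-HSD1, add a vehicle and DHEA pair with cortisol replacing cortisone, which should bypass that part of DHEA's effect.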